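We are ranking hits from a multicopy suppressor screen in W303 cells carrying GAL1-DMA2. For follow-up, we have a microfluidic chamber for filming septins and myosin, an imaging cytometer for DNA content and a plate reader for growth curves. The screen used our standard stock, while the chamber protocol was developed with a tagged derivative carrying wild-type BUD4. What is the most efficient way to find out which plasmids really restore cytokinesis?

The natural first move is to put every plasmid into the chamber strain and run all three instruments on it. That could demote good hits, because your screening stock makes truncated Bud4. With DMA2 overexpressed, overactive Tem1 brings back septin clearance and proliferation under both alleles, yet DNA profiles show division only under the truncation. Changing instruments does not remove that difference, and borrowing profiles from the screening stock could falsely suggest that filmed cells divided.

Test each hit under both alleles with identical tags. Use empty vector and plasmid, each with and without GAL1-DMA2, giving eight strains. Hits can share vector controls. Do not knock out BUD4, since that alone frees septins.

Collect growth curves, including uninduced cultures. For DNA content, induce 30 minutes before G1 release and look for 1C returning or 4C building up through the second cycle. Image both backgrounds about every two minutes, counting collars that vanish as well as those that split.

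Once vector controls confirm the defect, rank clearance, constriction, division and growth separately for each allele. Some rescues work with full-length Bud4, so one hit cannot predict another.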